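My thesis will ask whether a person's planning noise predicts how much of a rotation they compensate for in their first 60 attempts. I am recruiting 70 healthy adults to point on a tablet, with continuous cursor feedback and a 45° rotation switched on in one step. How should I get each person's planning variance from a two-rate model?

Each movement combines planning noise, which carries forward, with execution noise, which provokes an opposite correction. At sudden onset, variance and group-mean lag-one autocovariance both increase, pointing toward growing planning noise. Constant-noise fits miss this.

Fit fast planning variance as s² + κ²(m² + P), where s² is shared between states and κ is free. Derive the fast state's mean m and variance P from the model and schedule alone. Expect some underestimation still. Recent error could equally be the driver, so confirm both rises in your residuals, then test your prediction under both scalings.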